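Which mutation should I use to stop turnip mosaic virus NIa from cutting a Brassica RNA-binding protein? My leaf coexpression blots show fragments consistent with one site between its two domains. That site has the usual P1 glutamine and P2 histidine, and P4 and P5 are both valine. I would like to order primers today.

Most people would swap the glutamine for alanine, but that may leave your site cleavable. The likely reason is that the alanine becomes P1′ for a cut one residue upstream, with your P5 valine acting as P4.

Slide the mutant's cut one or two residues each way, looking for a P4 valine and a small P1′. Yours fits upstream, so change both P2 and P1 to alanine and recheck. Evidence is sparse, so tag both ends and confirm that fragments disappear, using wild type, the single mutant and inactive protease for comparison.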